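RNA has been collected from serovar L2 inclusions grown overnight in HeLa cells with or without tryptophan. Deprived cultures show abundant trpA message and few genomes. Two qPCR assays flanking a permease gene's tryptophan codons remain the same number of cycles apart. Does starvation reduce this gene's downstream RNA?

Template abundance scales as 2^(−Ct), so downstream over upstream equals 2^(Ct5′ − Ct3′). Lowering this ratio probably requires charged tRNA to become scarce enough to stall ribosomes, although no threshold is established. Persistence and trpRBA induction can occur without polarity, so neither validates an unchanged ratio.

It follows that you need stronger depletion and direct evidence of polarity. Apply 120 µM indolmycin without tryptophan during hours 8–28 of infection, include fed and vehicle cultures, and corroborate with interferon-gamma. Trust a negative only if ytgD:ytgA drops against fed cultures in that same experiment.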